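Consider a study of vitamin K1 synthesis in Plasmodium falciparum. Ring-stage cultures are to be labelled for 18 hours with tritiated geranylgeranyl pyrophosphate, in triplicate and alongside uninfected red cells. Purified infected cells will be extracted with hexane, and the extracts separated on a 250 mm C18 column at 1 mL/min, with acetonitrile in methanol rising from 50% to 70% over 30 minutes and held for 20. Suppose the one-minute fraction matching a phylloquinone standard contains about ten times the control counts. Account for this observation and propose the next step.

The counts tell me that something hexane-soluble, made from the precursor, elutes where phylloquinone does. Unreacted geranylgeranyl pyrophosphate is charged and should stay out of the hexane, and free geranylgeraniol should elute much earlier.

My first worry is the parasite's other prenylquinones, which can take up the same label. To account for this signal, one would have to elute within about a minute of phylloquinone. But C18 in these solvents discriminates strongly by side-chain length and saturation. Menaquinone-4 has three more side-chain double bonds and should elute clearly earlier, while ubiquinone-8 and ubiquinone-9, with 40 and 45 side-chain carbons against 20, should elute later. On a 250 mm column I'd roughly expect gaps of several minutes or more. Overlap is unlikely, and running those standards would check it cheaply.

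I'm less able to exclude an unrelated labelled lipid, such as a polyprenol or prenyl ester. Uninfected red cells do little isoprenoid metabolism, so the tenfold difference establishes parasite dependence without identifying the molecule. Nothing here points to a particular impostor, but a single retention time leaves room for one, especially if the neighbouring fractions are also radioactive.

My working account is that the parasites incorporate the precursor into a compound behaving as phylloquinone, consistent with reduction of the geranylgeranyl group to phytyl and its attachment to a naphthoquinone ring. This is provisional evidence for vitamin K1 synthesis, and it says nothing about where the ring comes from. Next I'd confirm that the counts form a discrete peak, then rerun that fraction with authentic phylloquinone in a system of different selectivity, such as silica TLC, to see whether the label follows the standard. I'd then seek structural confirmation by LC-MS/MS, including medium and red cell blanks because serum and blood can supply vitamin K1. A carbon-13 precursor would tie that structure to new synthesis.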